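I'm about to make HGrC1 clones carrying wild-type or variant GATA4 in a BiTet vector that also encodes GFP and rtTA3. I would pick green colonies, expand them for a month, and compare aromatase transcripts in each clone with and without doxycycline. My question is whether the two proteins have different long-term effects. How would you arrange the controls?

Don't count on untreated wells being off. HGrC1 was immortalized with a Tet-Off system, and its fluorescence-picked BiTet clones can express without added doxycycline despite encoding rtTA3. The likely cause is leftover tTA, the Tet-Off activator, which binds the same operators without the drug. Picking green colonies may also favor leaky integrants. You could end up comparing two wells that both contain plenty of introduced GATA4.

Before spending a month on clones, transfect a pilot batch and grow it for 48 hours in tetracycline-free serum, with and without about 1 μg/mL doxycycline. Measure GATA4 alongside parental cells. Look at the untreated level itself, because setting it to one conceals existing expression. Doxycycline could raise that level, lower it or do nothing.

If the baseline is low and induction strong, keep your design and verify that every clone is off when untreated. If the baseline is high, your long-term question allows you to treat the vector as constitutive. In that case, confirm GATA4 expression and compare each clone with a GFP-only line made under the same selection.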